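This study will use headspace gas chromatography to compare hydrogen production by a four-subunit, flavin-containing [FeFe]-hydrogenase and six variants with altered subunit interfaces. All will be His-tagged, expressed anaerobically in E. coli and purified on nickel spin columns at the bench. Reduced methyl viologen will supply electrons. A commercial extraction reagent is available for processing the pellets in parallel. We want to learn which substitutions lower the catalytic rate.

Extraction will be validated before any variant is scored. Detergent reagents can yield purified complex that has lost most of its hydrogen evolution activity, and dividing by protein mass cannot correct for that.

Sonication will be the default, with 1 mM DTT and 2 mM FMN in the lysis buffer. Buffers will be nitrogen-saturated, and samples will remain under argon and below 10 °C. We will use about 20% amplitude in cycles of 5 seconds on and 5 seconds off until soluble protein plateaus.

Because support for this default comes from only one enzyme, we will divide a wild-type pellet between sonication and the reagent, with additives matched. Specific activity will be calculated as micromoles of hydrogen divided by minutes and by milligrams of protein, for both extract and eluate. The reagent will be adopted only if it preserves comparable activity. Fresh dithionite will be tested separately as a buffer additive after checking resin compatibility.

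Each variant will be reported relative to identically prepared wild type. Any inactive detergent preparation will be repeated by sonication before the substitution is blamed.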